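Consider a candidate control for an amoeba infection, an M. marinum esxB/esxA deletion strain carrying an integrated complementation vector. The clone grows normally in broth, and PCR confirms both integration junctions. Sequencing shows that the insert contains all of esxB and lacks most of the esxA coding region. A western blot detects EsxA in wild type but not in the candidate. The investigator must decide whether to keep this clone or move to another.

The investigator should move to another clone. An empty EsxA lane can mislead when the construct is genetically correct, because an intact gene may supply enough protein for intracellular growth while remaining below the detection limit. Here most of the coding region is missing. The clone cannot make even a trace of full-length EsxA, so the ordinary reading of the blot is right. Longer exposures and trial infections would not make it a valid control for both genes.

Select two or three replacements with correct integration, an intact insert, a deleted native locus and normal broth growth. Those clones qualify whether or not they give a band.

Then carry out the usual assay. Infect Dictyostelium with the replacements, wild type and the deletion strain at comparable loads, and record fluorescence for about 72 hours at 25°C on at least three independent occasions. Express growth as fold change at a predetermined time, and report (complement − mutant)/(wild type − mutant) for every clone. Reproducible values near one indicate rescue.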